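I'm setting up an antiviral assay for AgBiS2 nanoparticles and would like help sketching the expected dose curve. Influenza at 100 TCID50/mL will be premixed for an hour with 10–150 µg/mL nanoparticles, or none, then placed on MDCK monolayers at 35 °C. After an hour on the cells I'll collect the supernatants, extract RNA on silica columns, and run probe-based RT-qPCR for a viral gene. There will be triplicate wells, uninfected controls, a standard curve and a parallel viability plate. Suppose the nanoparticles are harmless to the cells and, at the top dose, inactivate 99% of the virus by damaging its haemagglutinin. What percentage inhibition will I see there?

Let's follow the viral RNA into the tube. We mix virus with particles, put the mixture on cells and collect the liquid an hour later. Influenza needs roughly six hours or more to release progeny, so everything we collect is leftover inoculum. Damaging haemagglutinin stops a virion infecting, but leaves its genome available for extraction and RT-qPCR. The inactivated 99% therefore still count.

Now we compare the wells. In the untreated well, some virions attach to cells and leave the liquid. In the treated well, damaged virions may fail to attach and so stay behind. As a rough illustration, if 20% adsorb in the control and none after treatment, we recover 80 units against 100, which is minus 25% inhibition. Successful inactivation can actually raise the signal.

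Could the particles lower it by dragging virions down or interfering with extraction? Possibly, but they would need to remove nearly all the RNA to mimic 99% inhibition, and nothing we have assumed implies that. We also have little template, since 100 µL holds only 10 TCID50. Genomes greatly outnumber infectious units, so detection is plausible, but small differences may disappear into noise.

We should therefore expect about 0% inhibition at the top dose, possibly a negative value, and an essentially flat dose curve. To see the real effect, we should wash off the inoculum after the hour, add infection medium with TPCK-trypsin and sample progeny at around 24 hours, before the control plateaus. We also need more input, because 99% inactivation of 10 TCID50 leaves most wells uninfected and gives all-or-none results. The most direct measurement is to treat a higher-titre stock, dilute the mixture and run a plaque or TCID50 assay, where we should see the two-log drop.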